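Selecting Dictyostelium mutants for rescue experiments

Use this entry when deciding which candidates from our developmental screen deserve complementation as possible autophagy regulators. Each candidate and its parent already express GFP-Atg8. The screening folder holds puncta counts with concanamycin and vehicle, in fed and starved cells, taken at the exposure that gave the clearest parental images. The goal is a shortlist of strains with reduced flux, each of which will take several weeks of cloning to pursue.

Validate the exposure before ranking anything. If the drug produces puncta independently of autophagy, a defective strain can appear to have flux and be dropped from the shortlist. Clear parental images cannot exclude this.

1. Run a pilot with the parent and a matched atg1 knockout expressing the same reporter. The knockout makes no autophagosomes, so its response reveals other drug effects. A partially defective candidate cannot substitute.
2. Sample drug and vehicle groups, fed and starved, at 30, 60, 90 and 120 minutes, because the usable interval may be brief. Aim for about 200 cells per group and time over three independent experiments. Monitor viability, since the knockout starves poorly.
3. Load parallel cells overnight with FITC-dextran and TRITC-dextran. Yellow compartments after treatment show that the drug is neutralizing lysosomes.
4. Calculate Δ, the drug mean minus the vehicle mean, for every strain, condition and time. Subtraction prevents existing aggregates from being read as a drug response.
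5. Set the minimum where lysosomes are impaired and parental Δ is reproducibly positive. Set the maximum where knockout Δ starts to leave zero, or earlier if counts saturate or cells deteriorate. Respect this maximum even when inhibition is incomplete, because later accumulation cannot all be credited to autophagy.
6. Choose one time within the limits for both conditions and test it directly. The confidence interval for knockout Δ must exclude effects that could change the shortlist. If nothing qualifies, change the dose or inhibitor.
7. Remeasure the candidates if the screening exposure fails. Rank them by log2(drug mean/vehicle mean), calculated per experiment. Record Δ and both means too, since a high baseline lowers the ratio.
8. Confirm shortlisted strains with a separately calibrated protease inhibitor cocktail, which blocks degradation differently. Treat rankings as relative. Neither calibration reveals whether a drug itself induces real autophagy.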